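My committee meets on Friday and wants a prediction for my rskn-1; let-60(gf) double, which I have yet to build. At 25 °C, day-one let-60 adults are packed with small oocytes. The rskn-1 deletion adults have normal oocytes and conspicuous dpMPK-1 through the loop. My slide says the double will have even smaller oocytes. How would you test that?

Adding the two effects together assumes that loop staining measures the signal that shrinks oocytes, but that defect is attributed to activation in early pachytene. Change your slide to predict suppression, without an effect size, since the evidence rests on one deletion.

Measure oocytes in the double, both singles and wild type at 20 and 25 °C. Add a weak mpk-1 cross, expecting its large oocytes to worsen, and score staining by region. If someone suggests a lip-1 control, measure its staining and output first, as labs differ over which way they shift.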